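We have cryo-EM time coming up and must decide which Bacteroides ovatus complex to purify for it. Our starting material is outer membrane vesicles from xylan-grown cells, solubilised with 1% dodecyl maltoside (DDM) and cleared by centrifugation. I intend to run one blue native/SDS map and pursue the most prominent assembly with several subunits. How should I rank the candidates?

Rank them by the intensity and vertical alignment of their spots, but first make sure the map can show them. Loaded directly, vesicle extracts may smear so badly that your best candidate never appears as a complex. Excess lipid is the suspect, and clearing spins leave it in solution.

Set an aliquot aside. Dilute the remainder about tenfold with ice-cold native buffer containing 0.5% DDM, then restore its volume using a 100 kDa regenerated cellulose concentrator. Finer membranes also retain the micelles. Begin around 3,000 × g, pausing to mix. A second round in 0.1% DDM is optional. Requantify the protein and, as you load, add Coomassie G-250 to a quarter of the detergent percentage.

Support for this is narrow and qualitative, so make your first maps from equal loads after no, one and two rounds. Rank from the least processed sample that resolves cleanly, checking for subunits in the flow-through and for newly formed fragments. Give apparent mass little weight, since soluble standards size membrane assemblies only approximately.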